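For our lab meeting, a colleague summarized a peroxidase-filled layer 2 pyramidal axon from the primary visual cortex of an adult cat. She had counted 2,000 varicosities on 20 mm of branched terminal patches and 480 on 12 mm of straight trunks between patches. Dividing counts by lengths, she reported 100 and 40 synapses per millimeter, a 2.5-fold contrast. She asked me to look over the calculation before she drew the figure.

The patch density can stand, but the trunk density is too high. Her calculation captures the wider spacing of trunk varicosities and misses that each is also less likely to be a synapse. Nearly half of them contain mitochondria without vesicles, which the light microscope cannot reveal.

She should multiply each count by its synaptic fraction before dividing by length. For patches the fraction is about 1, leaving 100 synapses per millimeter. For trunks it is about 0.55, so the density is 480 × 0.55 / 12, or 22 per millimeter. The contrast becomes about 4.5-fold. This adjustment belongs on all trunks, whether or not they appear myelinated.

The figure should also show the effect of fractions from 0.4 to 0.7, which give 16 to 28 synapses per millimeter. Even that range may be too narrow, because the calibration is thin. She should state the smallest varicosity she accepted and, if tissue remains, follow a representative sample through serial electron micrographs to see how many have vesicles and a postsynaptic density.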